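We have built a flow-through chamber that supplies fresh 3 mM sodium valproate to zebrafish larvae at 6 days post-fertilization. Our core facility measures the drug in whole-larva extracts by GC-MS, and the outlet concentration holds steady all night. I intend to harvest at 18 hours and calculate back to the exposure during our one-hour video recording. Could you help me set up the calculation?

Harvest a separate group during the recording. Perfusion holds the water steady, but the animals' absorption and clearance can still change. A rising curve would put the one-hour level at or below the overnight value, when it may be about three times higher.

Prepare the GC-MS assay for tissue levels near 30 µM overnight and 90 µM at one hour, far below your feed. Treat these as planning figures, since laboratories disagree. Test them with washed pools at 5 and 30 minutes and 1, 3, 8 and 18 hours before choosing any curve.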